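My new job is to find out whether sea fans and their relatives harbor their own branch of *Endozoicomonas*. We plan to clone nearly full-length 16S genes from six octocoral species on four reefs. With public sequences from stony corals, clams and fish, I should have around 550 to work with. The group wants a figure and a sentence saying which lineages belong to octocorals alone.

A quick likelihood tree with the octocoral branches colored in would present as settled many groupings that another method wouldn't recover. At this scale, any two of likelihood, parsimony and Bayesian inference disagree on about two-thirds of their splits. Nobody knows why. Several host-specific clades do hold under all three, and I need to learn whether ours is among them.

First I'll sort both clones and references by 16S copy type, starting from differences between copies within a genome. I'll keep the dominant type and tally each host's losses. Mixed copies might group by copy instead of by organism, though filtering has no proven benefit and the trees will still conflict.

Then comes the part that matters most. I'll realign with outgroups, build all three trees from that alignment, check Bayesian convergence, and calculate their pairwise Robinson-Foulds distances. My figure will be the strict consensus, which shows only clades present in every tree, however bare it looks.

Surviving clades drawn solely from octocorals, across several species and reefs, get called octocoral-specific. Groupings that collapse get called unresolved.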